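Blotting purified plant peroxisomes is supposed to confirm that a protein has entered these organelles. I read that a tagged protein can give almost no band despite delivering its RNA cargo, possibly because it is destroyed or sent out again.

The recycling marker LC3 is similarly deceptive. A drug that boosts cellular recycling can lower it by hastening its disposal, so an active batch seems useless. In both cases, scarcity gets interpreted before anyone has accounted for removal.

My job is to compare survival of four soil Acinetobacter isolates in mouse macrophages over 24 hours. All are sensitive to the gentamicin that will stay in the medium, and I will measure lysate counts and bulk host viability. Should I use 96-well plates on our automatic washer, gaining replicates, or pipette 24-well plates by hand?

I too would be interpreting scarcity with one route out unexamined. Bacteria leaving alive would die in gentamicin, making their isolate seem easily killed, even with healthy-looking macrophages. Acinetobacter can exit mouse macrophages, though I can only suspect that these isolates differ.

I'll work by hand, because the washer discards the medium, and my missing material can be recovered from it. After two washes, I'll allow about two antibiotic-free hours, then plate supernatant and lysate to report release beside retention. I'll check each isolate for growth by repeatedly plating macrophage-free supernatant, since turbidity misses early divisions. If any multiplies, I'll shorten the window. Twenty minutes may suffice, provided I confirm that release is detectable.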